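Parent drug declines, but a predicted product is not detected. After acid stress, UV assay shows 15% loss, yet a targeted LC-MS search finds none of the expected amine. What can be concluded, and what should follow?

You can conclude only that the amine was not detected under these conditions. It may have been missed, reacted further or never formed, and the 15% loss does not establish a pathway. I would check in this order:

1. Confirm that the method can see it. Spike authentic amine into the stressed sample before workup, at the level expected from 15% molar conversion and at a tenth of that. Small amines often elute in the void, suppressed by neutralisation salts or diverted to waste. Dilution, HILIC or derivatisation can fix this. Avoid evaporating a volatile free base. An easily oxidised amine, such as an N-aminoindoline, may lose two hydrogens and appear mainly 2.016 below [M+H]+. If yours is of that kind, check the standard in full scan and extract both ions. Match retention times, since an oxidation product in the sample can give the same ion.

2. Look for other products. Compare stressed, unstressed and blank samples by diode array and full-scan MS in both polarities, with a longer gradient. Finding the other cleavage fragment supports your route, while isomers or dehydration products suggest another.

3. Test whether the amine survives. Stress it alone, and sample the drug reaction at several earlier times to catch an intermediate.

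4. Verify that the loss is chemical. Assay a time-zero sample neutralised identically, and add organic solvent to the stressed vial to recover precipitated or adsorbed parent.

If the spike is recovered and the amine is stable, you can exclude it as a significant product and report it as below the demonstrated detection limit. Then assess mass balance, allowing for different UV responses.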